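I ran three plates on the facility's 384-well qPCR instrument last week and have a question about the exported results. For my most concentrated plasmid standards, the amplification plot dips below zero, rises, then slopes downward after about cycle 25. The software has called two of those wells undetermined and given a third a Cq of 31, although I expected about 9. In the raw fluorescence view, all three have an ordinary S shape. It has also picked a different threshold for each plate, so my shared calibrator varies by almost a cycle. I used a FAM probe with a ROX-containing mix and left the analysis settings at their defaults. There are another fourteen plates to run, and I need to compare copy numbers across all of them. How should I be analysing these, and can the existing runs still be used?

Your existing runs should be usable after reanalysis. The normal raw curves point to a baseline error: the concentrated standards start rising inside the window the software treats as background, often cycles 3 to 15. It then subtracts that rising trend, producing the dip, downward slope and false Cq values.

Open the original run files, as the results export usually won't let you change this. For the affected wells, set the baseline manually to end about two cycles before the raw signal first rises. For a Cq near 9, try cycles 2 to 5. Keep automatic baselines for wells that look normal. The corrected curves should start flat, with tenfold dilutions about 3.3 cycles apart. If the top standard still misbehaves, exclude it, then dilute and rerun any samples above the remaining range.

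The calibrator shift probably comes from automatic thresholding. With ROX normalisation on, view the curves on a log scale and choose one threshold above the noise, where they are straight and parallel. Apply it to all seventeen plates for that assay. The calibrator should then agree to within roughly 0.3 to 0.5 cycles. If it doesn't, check the ROX traces and whether the standards moved with it. A shared shift suggests a run or reagent difference, which each plate's own standard curve can correct, or the calibrator if there is no curve and efficiencies match. If only the calibrator moves, suspect its storage or pipetting.

For the remaining fourteen plates, save these settings as a template and dilute the top standard to give a Cq of about 15 or later. Include five or six standard dilutions and the calibrator in triplicate, plus no-template controls, aiming for 90 to 110% efficiency and R² of at least 0.99. Use one master mix lot and single-use calibrator aliquots, and dilute plasmid in low-binding tubes with carrier, since dilute DNA sticks to plastic.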